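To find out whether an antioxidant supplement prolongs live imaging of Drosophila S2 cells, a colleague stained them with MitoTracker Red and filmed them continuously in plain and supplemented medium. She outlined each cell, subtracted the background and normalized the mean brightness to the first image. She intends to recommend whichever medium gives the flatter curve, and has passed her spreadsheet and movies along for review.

MitoTracker Red can leave illuminated mitochondria and continue fluorescing in the endoplasmic reticulum. A flat or rising cell average can therefore conceal lost mitochondrial staining and favor the worse medium. Before recommending either, she should segment mitochondria with an automatic threshold recomputed for every image, confirming by eye that reticulum is excluded. She should then plot their mean minus background, normalized to its initial value, over her existing curves. If her cell averages stay higher, redistribution is likely. The media should be judged on mitochondrial retention, with off-target brightness and swelling as two further scores.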